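Tossing a beetle is meant to reveal whether it can fly. Dormant darkling beetles may ignore the toss, yet take off from a wet tile surrounded by water, probably because they now have a reason to leave.

Similarly, laser light that leaves undrugged control mice unmoved can increase their activity under the dopamine blocker raclopride, possibly by rousing them. In both cases, a negative holds only until a second condition arrives.

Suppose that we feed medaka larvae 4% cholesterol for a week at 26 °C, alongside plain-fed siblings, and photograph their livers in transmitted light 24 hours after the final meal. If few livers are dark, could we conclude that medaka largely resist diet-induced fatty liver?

This would be a broad negative drawn from one mild condition, where latent responses can stay silent.

- Hidden response: flight, movement to light, liver opacity.
- Uninformative test: tossing, undrugged mice, perhaps one foodless day.
- Revealing condition: wetness, raclopride, perhaps longer hunger.

Susceptibility could therefore be underestimated. In cholesterol-fed zebrafish larvae, a 24-hour fast is scarcely better than none, while 48 hours exposes nearly every responder. For medaka, that is only a suspicion. Follow individuals from both diets at 0, 24 and 48 hours without food, confirm fat with Oil Red O, and adopt the interval that best separates the diets while controls stay clear.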